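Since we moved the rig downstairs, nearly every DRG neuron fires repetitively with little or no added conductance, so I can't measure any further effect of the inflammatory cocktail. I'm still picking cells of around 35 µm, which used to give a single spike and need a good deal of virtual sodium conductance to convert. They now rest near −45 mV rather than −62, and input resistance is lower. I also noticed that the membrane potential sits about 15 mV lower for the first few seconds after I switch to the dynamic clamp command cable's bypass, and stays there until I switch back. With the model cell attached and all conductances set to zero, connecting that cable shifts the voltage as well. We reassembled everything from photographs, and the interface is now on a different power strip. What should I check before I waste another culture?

The command cable is almost certainly injecting a steady depolarising current, since it shifts even the model cell with conductances at zero. That would explain the firing, and channels opened by depolarisation would lower input resistance. The likeliest source is a ground offset from the new power strip, followed by a wrong connection or output offset.

Check these with the model cell:

- Measure the error. Divide the voltage shift by the model's resistance; 50 mV across 500 MΩ means 100 pA.
- Put the amplifier, interface and computer on one strip, with signal grounds at one point, and retest. Keep protective earths connected.
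- If the shift remains, replace the cable with a shorting cap at the amplifier's command input. If that cures it, check the cable, output channel and software holding value, and confirm 0 V with a multimeter. Otherwise, check the amplifier's holding current and offset.
- Match the software scaling to the amplifier's command sensitivity. A 2 nS virtual leak should halve a 500 MΩ model's step response.

If a small, stable offset survives, null it in software and recheck daily. A drifting one may need a differential buffer or a repair.

Go back to neurons once connecting the cable moves the model by less than about 1 mV. They should rest near −62 mV and spike once again. Flag all recordings since the move, and compare I=0 with normal current clamp in each new cell.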